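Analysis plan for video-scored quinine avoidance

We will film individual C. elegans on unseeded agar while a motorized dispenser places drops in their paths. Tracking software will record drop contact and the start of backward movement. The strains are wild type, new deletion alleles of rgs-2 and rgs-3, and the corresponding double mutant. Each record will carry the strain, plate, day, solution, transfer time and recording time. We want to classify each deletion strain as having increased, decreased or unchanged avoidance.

A classification made at one recording time could have the wrong sign, even with wild type filmed simultaneously. RGS mutants can look defective soon after leaving food and hypersensitive later. The change is expected near 30 minutes for the singles and at 45 to 60 minutes for the double. Pooling recording times could also cancel early deficits against later gains.

**Sampling.** Every strain, including wild type, will be recorded at 10, 30, 45 and 60 minutes off food, using different animals each time. The clock starts at transfer and includes loading and focusing. Transfers will be staggered to prevent queues at the camera. Each time will include buffer, 1 mM quinine for hypersensitivity and 10 mM quinine for response failure.

**Scoring.** Eligible animals must be moving forward at contact. A response is a reversal beginning within four seconds. Each condition will contain at least 40 animals over three days, giving a precision of about 20 percentage points for differences. Smaller effects will require larger samples.

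**Estimation.** For each dose and time, we will calculate D = mutant fraction responding − wild-type fraction responding. Controls must share the time point because wild-type avoidance declines during deprivation. We will plot D against time with confidence intervals and test genotype by time in a logistic model for each dose, accounting for day and plate. A curve still rising at 60 minutes will trigger later recordings.

**Interpretation.** No strain will be called insensitive until longer waits have been examined, and any claim of suppression or additivity must rest on complete curves. Recovery at 10 mM with positive D at 1 mM will be described as consistent with excess signaling. Every classification will state dose and time.

**Confirmation.** The expected timings have narrow support and may shift with these alleles or this apparatus. We will choose routine recording times from our curves and validate them with fresh animals.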